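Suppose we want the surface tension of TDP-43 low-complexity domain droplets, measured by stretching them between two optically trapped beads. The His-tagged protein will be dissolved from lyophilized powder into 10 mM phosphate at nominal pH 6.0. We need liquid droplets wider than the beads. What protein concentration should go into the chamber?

Stretching requires large liquid droplets. This preparation gives fusing ones, a few micrometers wide, at 40 μM, but nonfusing, submicrometer ones at 100 μM. More protein can therefore remove the objects we need.

Turbidity combines droplet number and size into one reading, and here it falls at 200 μM to about its 20 μM value. One low reading thus fits both shortage and excess. Imaging a more dilute sample helps separate these, so it comes before adding protein. Selecting on size and fusion, we load 40 μM and image after 5 min at 25 °C.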